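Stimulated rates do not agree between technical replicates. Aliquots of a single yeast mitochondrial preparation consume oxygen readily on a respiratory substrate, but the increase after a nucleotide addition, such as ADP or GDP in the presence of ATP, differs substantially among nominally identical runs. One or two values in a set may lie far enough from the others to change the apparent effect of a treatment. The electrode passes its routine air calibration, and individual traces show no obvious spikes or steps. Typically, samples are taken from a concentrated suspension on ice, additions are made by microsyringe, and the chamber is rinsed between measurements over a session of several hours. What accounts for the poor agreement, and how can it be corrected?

The likeliest cause is unequal delivery of mitochondria, because concentrated suspensions settle, clump and pipette poorly. Check this in your existing traces by dividing each stimulated rate by the rate just before the addition. If the ratios agree while absolute rates vary, loading is responsible. Gently resuspend before every withdrawal, and use a wide-bore tip and at least 10 to 20 µL.

If the ratios vary too, plot them against run order and note what preceded each outlier. A steady decline suggests ageing, so keep the stock concentrated and buried in ice, shorten the session and interleave treatments with controls. Odd values following inhibitor or uncoupler runs suggest carryover, since water removes oligomycin and FCCP poorly. Wash the chamber and stopper with ethanol if the materials allow, then rinse thoroughly. For acrylic, a soak with spare mitochondria or BSA helps.

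With 1 mM GDP, a fresh preparation can give one large first response, then smaller ones that hold for hours. Check your plot for this, as it may not apply to every strain. Interleaving cannot cancel a one-time drop, so plan to report an untreated first GDP trace separately. Compare treatments once two consecutive controls agree, and finish with another control.

Random scatter confined to the stimulated rate points to the nucleotide addition. Use a dedicated syringe, clear it of bubbles and rinse water, and inject 5 to 10 µL well into the stirred liquid. Use fully thawed, mixed, neutralised stocks at a saturating dose, typically 0.5 to 1 mM for ADP and established by titration for GDP. If a second dose raises a low rate, the first was insufficient. Timing also matters, so add nucleotide at a fixed interval after substrate and measure the same 30 to 60 second window, before nucleotide or oxygen runs low.

Before the next experiment, run five controls consecutively in a clean chamber with these precautions. Agreement within about 10% is a reasonable target. If scatter persists, finish each run with a titrated dose of FCCP, washing carefully afterwards. Consistent uncoupled rates implicate the nucleotide step, whereas variable ones implicate loading, residual inhibitor, stirring or temperature. Exclude outliers only for an identified fault, and judge treatments across at least three independent preparations, averaging the technical replicates within each, apart from that first GDP trace.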